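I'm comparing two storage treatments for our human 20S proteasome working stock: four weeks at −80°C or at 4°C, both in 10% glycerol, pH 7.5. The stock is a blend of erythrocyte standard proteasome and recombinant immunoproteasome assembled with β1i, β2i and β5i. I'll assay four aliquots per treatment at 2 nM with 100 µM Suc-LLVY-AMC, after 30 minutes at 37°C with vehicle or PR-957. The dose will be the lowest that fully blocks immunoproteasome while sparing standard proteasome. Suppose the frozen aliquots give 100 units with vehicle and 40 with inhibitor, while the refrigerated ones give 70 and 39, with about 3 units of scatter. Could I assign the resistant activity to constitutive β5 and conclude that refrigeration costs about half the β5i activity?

The inhibitor-sensitive activity is 100 minus 40, or 60 units, after freezing, and 70 minus 39, or 31 units, after refrigeration. That is a 48% drop, while the resistant part barely moves. With about 3 units of scatter, a 29-unit difference is well beyond noise, so what I need to settle is whether the two parts mean what I think they do.

My first concern is that PR-957 also inhibits constitutive β5 at higher doses, while too little leaves some β5i active. But the dose is being chosen to block the immunoproteasome fully and spare the standard enzyme, which deals with both. Could mixed particles blur the assignment? They might in a tissue preparation, but this is a blend of separately assembled, stable cores, and erythrocyte proteasome is essentially the standard form.

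Next I wonder about other sources of cleavage. Calpains and chymotrypsin-like proteases can hydrolyse Suc-LLVY-AMC, which would matter in a lysate, but I have no reason to expect much from them in a stock made of isolated proteasomes. β1i can contribute some cleavage too, but β5i dominates on this substrate, and a minor contribution would hardly alter an estimate of about half. Anything the immunoproteasome contributes is also absent from the resistant fraction at a fully blocking dose.

Could refrigeration have made β5i insensitive to the inhibitor, or changed the standard enzyme's gate opening? Either should shift the resistant activity, and it stays at 40 versus 39. I would need opposing changes that happen to cancel, and nothing points to that. The assay cannot tell me whether the lost activity reflects damaged sites, aggregation or reduced substrate entry, but a claim about activity doesn't require that distinction. Freezing might have a cost of its own, which simply makes the frozen stock my stated reference.

So yes, with those results I would assign the resistant activity to constitutive β5 and conclude, with good confidence, that four weeks at 4°C leaves about half the β5i activity found after storage at −80°C, with no detectable difference in constitutive β5.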